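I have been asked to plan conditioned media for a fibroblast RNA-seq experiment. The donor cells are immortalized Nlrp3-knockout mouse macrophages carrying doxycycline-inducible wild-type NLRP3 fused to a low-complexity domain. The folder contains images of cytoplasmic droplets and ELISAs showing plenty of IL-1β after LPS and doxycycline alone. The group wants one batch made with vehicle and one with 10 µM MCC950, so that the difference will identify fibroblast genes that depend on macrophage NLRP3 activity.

The gene list depends on the MCC950 batch being switched off, and I doubt it will be. MCC950 holds the NACHT domain closed. This tag gathers NLRP3 into droplets that signal without a trigger, and such clustering probably loosens the closed state. Neither an intact binding site nor dosing before expression guarantees inhibition. We could compare two equally active media and conclude that NLRP3 does nothing.

Before ordering libraries, I need a pilot.

1. I will repeat the imaging and measure IL-1β after priming and induction, with and without nigericin. Puncta together with trigger-free release would lead me to expect MCC950 values near vehicle.
2. I will titrate MCC950 at 0.1–10 µM beside compounds that should still work. These are the covalent inhibitors oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), the reported ATP-site inhibitor CY-09 (1.5–6 µM), and the deubiquitinase inhibitor G5 (0.3–1.25 µM).
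3. I will dose 30 minutes before LPS and doxycycline, harvest about 11 hours later, and calculate 100 × treated/vehicle within each construct.
4. I will verify our MCC950 on nigericin-stimulated wild-type NLRP3 and on R258W, which needs no trigger but remains sensitive.
5. I will reject doses that inhibit a trimerized pyrin domain. It recruits ASC without a NACHT domain, so suppression there points to priming, viability or downstream effects.
6. I will disable ATP binding in the fusion with a Walker A mutation.

If MCC950 fails while the other drugs and the mutation suppress release, the fusion still signals through NACHT. I can then use the Walker A line for the inactive medium. If nothing suppresses it, the tag may simply be gathering pyrin domains.

The evidence covers only a few fusions in mouse macrophages, and the loosening is inferred from drug responses, so our pilot will decide the design.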